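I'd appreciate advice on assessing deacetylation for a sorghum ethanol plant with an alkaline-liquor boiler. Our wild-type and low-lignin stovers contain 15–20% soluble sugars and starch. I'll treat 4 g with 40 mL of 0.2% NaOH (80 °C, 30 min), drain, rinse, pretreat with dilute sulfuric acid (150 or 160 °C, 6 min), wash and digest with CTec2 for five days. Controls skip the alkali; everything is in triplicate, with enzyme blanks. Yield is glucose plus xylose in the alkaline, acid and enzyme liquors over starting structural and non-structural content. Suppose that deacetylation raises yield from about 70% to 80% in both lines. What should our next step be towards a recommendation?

I start with what this yield counts, which is glucose and xylose in three liquors, whether or not they reach a fermenter. At this plant the alkaline liquor goes to the boiler. That would matter little for stover with few extractable sugars, but these contain 15–20% soluble sugars and starch. Half an hour in warm dilute alkali, followed by a rinse, should remove most of the soluble sugar and perhaps some starch. The assay credits the glucose recovered there as product, although the plant would burn it. In the controls, that material goes on to the acid stage, where much of its glucose remains available.

How large is that loss? If total carbohydrate is roughly 65–70% of dry mass, the non-structural part is about a quarter of it. Allowing for starch that stays behind and fructose that isn't counted, I would roughly estimate 10–15 yield points in the alkaline liquor. Only ten are needed to cancel the gain, so the reported 80% could mean about 65–70% available for fermentation, against 70% without alkali. Burning fermentable fructose could make the comparison worse.

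I also wonder what I would see if removing acetyl groups did nothing. Simply extracting sugars before the hot acid step could spare them some degradation and raise the summed yield. That probably explains only part of the gain, since glucose largely survives six minutes under these conditions, but enzyme blanks would not reveal it.

My next step would be to recalculate the existing data using only the acid and enzyme liquors, keeping the original denominator, and to account for sucrose and fructose in each stream. I expect the advantage to vanish or reverse, so I would not recommend deacetylation on the 80% figure. I would then test a water extraction that sends the soluble sugars to fermentation first, with and without subsequent alkali, and compare ethanol per tonne after allowing for chemical costs and boiler credit.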